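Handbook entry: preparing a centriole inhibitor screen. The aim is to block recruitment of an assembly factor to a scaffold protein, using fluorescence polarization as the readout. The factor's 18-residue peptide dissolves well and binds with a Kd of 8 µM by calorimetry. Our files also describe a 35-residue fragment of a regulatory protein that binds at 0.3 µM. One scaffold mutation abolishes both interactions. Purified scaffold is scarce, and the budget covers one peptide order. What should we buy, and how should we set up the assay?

Most people would first order the assembly factor peptide with a dye. However, 1 µM scaffold would bind only about a tenth of it, and adding more consumes protein and makes inhibitors look weaker. A dye can also make a soluble peptide insoluble, even when attached far from the motif.

1. List partners that may share the site. Look for common key residues, interchangeable motifs and mutations that disrupt both interactions, since overall similarity may be low. Here the mutation points to the regulator.

2. **Label the regulator fragment and order the assembly factor peptide unlabeled.** This choice matters most, because the tracer only has to report occupancy of the site. Keep the boundaries known to bind. A labeled assembly factor peptide is an optional extra.

3. Check tracer solubility, since dye tolerance is hard to predict, then titrate scaffold to measure Kd. Use a construct with an exposed site, because autoinhibitory segments can mask binding.

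4. Set total protein to P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the bound fraction. Choose f near 0.5 to balance signal and sensitivity. If Kd remains 0.3 µM, 20 nM tracer needs 0.31 µM scaffold.

5. Titrate the unlabeled assembly factor peptide to about twenty times its expected inhibition constant, here 160 µM. Require a sigmoidal fall toward free-tracer polarization, which validates the tracer and provides your positive control. Fit the full competitive equilibrium, because the IC50 overstates the inhibition constant.

6. Check affinities without labels. Methods can disagree severalfold, so take working concentrations from your polarization curve and revalidate them in plates with DMSO.

7. Confirm hits by pull-down with the assembly factor, because competition does not prove identical contacts. Hits may block both partners, and compounds selective for the assembly factor may be missed.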